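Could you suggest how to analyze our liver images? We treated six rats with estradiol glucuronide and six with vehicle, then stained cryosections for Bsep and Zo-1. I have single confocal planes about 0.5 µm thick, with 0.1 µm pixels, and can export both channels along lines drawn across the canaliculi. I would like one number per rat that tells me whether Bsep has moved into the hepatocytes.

Measure Bsep at the two Zo-1 peaks relative to nearby cytoplasm, and leave out the canalicular center. A plane this thin may cross microvilli or open lumen, so the center can be dim without any retrieval. That is the likely, though untested, reason why center/cytoplasm ratios and inside/total fractions understate group differences.

1. Extract perpendicular profiles, 8 µm long and 0.3 µm wide, across straight, unbranched canaliculi.
2. Looking only at Zo-1, require peaks 0.8–2.5 µm apart, heights within 15%, a valley below 20% of the lower peak, and flat tails. Keep the best 20–30 per image by symmetry and valley depth.
3. Sum Bsep over both sides in three zones. M is a 0.5 µm window centered on each peak, N is the next 0.5 µm outward, and F is a 1 µm window deeper in the cytoplasm.
4. Calculate M/(N + F), average it for each rat, and compare the groups.

Retrieval lowers this ratio. Before interpreting a drop, confirm that your vehicle rats agree with one another.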